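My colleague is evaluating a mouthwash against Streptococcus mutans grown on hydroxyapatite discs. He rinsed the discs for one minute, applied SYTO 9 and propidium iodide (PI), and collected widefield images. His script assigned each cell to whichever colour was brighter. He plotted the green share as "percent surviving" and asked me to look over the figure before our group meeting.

The axis label claims more than these images show. Some SYTO 9 attaches at or near the membrane and stays there despite PI. A damaged cell that seems to have lost its nucleic acids gives PI no target, so only a green ring remains. Widefield blur fills the hole, and the script records a survivor.

For the meeting, he should present green as maximum survival among imaged cells and red as minimum damage. Both assume little extracellular PI staining, and neither holds if many green cells have red coats.

Afterwards, his priority is to look inside the green cells. Rings are described mainly in ethanol-treated Staphylococcus aureus, and other groups' findings are mixed, so he needs to test his own system. I would image rinsed, unrinsed and killed samples by structured illumination and score each channel separately, since choosing the brighter colour hides double staining. He should divide the number of filled, PI-negative green cells by the total, including hollow rings and red-centred cells. That gives membrane integrity, and plate counts must back any statement about survival.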